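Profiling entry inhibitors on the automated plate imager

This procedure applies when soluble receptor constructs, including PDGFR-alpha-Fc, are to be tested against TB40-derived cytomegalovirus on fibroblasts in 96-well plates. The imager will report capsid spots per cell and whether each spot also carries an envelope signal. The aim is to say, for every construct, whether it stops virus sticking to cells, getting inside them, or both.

1. Preincubate one virus stock for two hours with construct, buffer or inactive protein. Keep dose and staining identical throughout, so that plates are comparable.
2. Expose two plates for 20 minutes at 37°C. This matters most, because PDGFR-alpha-Fc halves warm particle retention, although limited, unmatched evidence suggests that cold binding looks normal.
3. Wash and fix one immediately. Give the other fresh medium containing the same treatments and fix it 100 minutes later, to separate poor binding from later loss.
4. Expose two more plates on ice, for 20 and 90 minutes, then wash and fix. A long incubation could hide slow binding.
5. Count all capsids per cell. In the chased plate, also score the envelope-free fraction, since penetration can fail independently.
6. Multiply the treated-to-control ratios for count and penetrated fraction to estimate relative capsid delivery.
7. Record an immediate deficit as impaired attachment, even if it appears only at 37°C. Record one arising only after the chase as detachment or degradation. Shorten the cold assay if only its 20-minute plate shows a deficit, and keep it unchanged if no plate does.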